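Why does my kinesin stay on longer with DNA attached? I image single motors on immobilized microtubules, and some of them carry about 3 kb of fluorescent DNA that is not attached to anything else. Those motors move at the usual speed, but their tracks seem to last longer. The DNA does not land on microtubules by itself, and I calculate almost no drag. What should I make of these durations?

You are probably seeing consecutive runs joined together. Drag misses this because the DNA acts after detachment, slowing the motor's diffusion so that it can reattach unnoticed. For kinesin-1, something like 35 to 50% longer is plausible, though not firmly established.

Fit motors with and without DNA separately, using the same duration cutoff. Assuming unchanged intrinsic detachment, 1 − τ_bare/τ_cargo estimates the share of escapes prevented. Try raising the salt, which should narrow the ratio. Report both durations, especially alongside force experiments, where a taut tether reveals detachments as backward slips.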